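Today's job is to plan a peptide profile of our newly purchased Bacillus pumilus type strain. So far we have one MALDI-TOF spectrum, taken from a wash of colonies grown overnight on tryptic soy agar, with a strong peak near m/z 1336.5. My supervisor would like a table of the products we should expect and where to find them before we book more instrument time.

My first impulse is to head the table with pumilacidin, the species' signature lipopeptide. But a type strain can carry the cluster without making detectable product, and this one is such a case. Copying the species' repertoire would send us chasing peaks that may never appear. I will list as expected only what measurements of this strain support. The 1336.5 peak fits plantazolicin, pending confirmation, while pumilacidin goes under candidates.

The most useful addition is a confirmed pumilacidin producer, processed alongside, because it shows whether our procedure can reveal the compound. I will add a few other isolates too.

Production depends on conditions, so I will grow everything on LB, tryptic soy and glucose–glutamate medium, sampling from about 8 to 72 hours. I will extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid and measure supernatants separately. Both get cyano-hydroxycinnamic acid matrix and positive reflector scans covering at least m/z 800–3500.

The table needs a column for fraction. Plantazolicin belongs in surface extracts, as does any pumilacidin ladder, spaced by 14 Da around 1050–1150. A supernatant without that ladder tells me little. There I would look for bacillibactin at 883.4, 905.4 and 921.4, although it is too widespread to identify a species.

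I will check assignments against medium blanks, adducts 22 and 38 Da above the protonated ion, and fragmentation. Anything unmatched stays unnamed.

If pumilacidin is missing, I will inspect the producer's spectra and verify our strain by protein fingerprinting. If both checks pass and the ladder is absent across media, times and fractions, I will write "not detected under these conditions." That leaves room for trace production, and I will offer no cause, since none is established.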